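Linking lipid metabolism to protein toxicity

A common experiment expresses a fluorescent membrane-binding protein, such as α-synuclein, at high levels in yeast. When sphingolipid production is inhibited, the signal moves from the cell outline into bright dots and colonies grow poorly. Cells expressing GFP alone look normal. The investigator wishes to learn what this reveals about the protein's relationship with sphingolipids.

Such dots can arise because cells short of normal sphingolipids mishandle membrane-targeted proteins generally. Even harmless GFP can cluster and become toxic once anchored to the plasma membrane, whereas soluble GFP bypasses membrane delivery and gives false reassurance.

The informative comparison is therefore GFP ending in the last nine residues of Ras2 or Ste18, expressed at a similar level and treated identically. Count cells with dots, and separately divide each construct's treated growth by its untreated growth. Similar responses indicate a general defect. Only the test protein's excess could be specific.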